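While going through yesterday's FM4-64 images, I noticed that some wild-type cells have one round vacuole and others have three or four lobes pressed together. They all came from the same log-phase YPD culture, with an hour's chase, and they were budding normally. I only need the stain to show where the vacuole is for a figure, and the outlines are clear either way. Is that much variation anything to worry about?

No, that variation is normal. Wild-type cells in log-phase YPD commonly have anything from one round vacuole to a cluster of several lobes. Vacuoles continually fuse and divide, and the balance shifts with cell cycle stage, cell age and osmotic conditions, so an asynchronous culture shows a mixture. The proportions also differ between strain backgrounds.

An hour's chase is a standard time for FM4-64 to reach the vacuolar membrane, and your clear outlines show that it worked. A real fragmentation phenotype looks quite different, with most cells containing many tiny compartments. You can use yesterday's images without repeating the stain or adding controls.

A few choices will help when you assemble the figure:

- Choose a field that includes both round and lobed vacuoles. This represents the culture fairly and stops readers from mistaking a chance difference between panels for a phenotype.
- Show a single focal plane through the middle of the vacuoles, because a maximum projection can turn overlapping lobes into a solid patch.
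- Include a brightfield or DIC panel, or a thin cell outline, so readers can see that clustered lobes belong to one cell. A 2 or 5 µm scale bar suits most crops.
- If you are overlaying a GFP protein, show FM4-64 in magenta and GFP in green, with the separate channels in greyscale. That makes it easier to distinguish signal on the membrane from signal inside it.

You may also notice a thin tubule or string of vesicles running from the mother's vacuole into the bud. This is normal vacuole inheritance, so those cells are fine to include.

For the legend, "Vacuolar membranes were labelled with FM4-64, followed by a 60-minute chase in YPD" is enough. If you collect more panels later, keep the culture density and mounting medium the same, since water encourages lobes to fuse and high salt makes them divide.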